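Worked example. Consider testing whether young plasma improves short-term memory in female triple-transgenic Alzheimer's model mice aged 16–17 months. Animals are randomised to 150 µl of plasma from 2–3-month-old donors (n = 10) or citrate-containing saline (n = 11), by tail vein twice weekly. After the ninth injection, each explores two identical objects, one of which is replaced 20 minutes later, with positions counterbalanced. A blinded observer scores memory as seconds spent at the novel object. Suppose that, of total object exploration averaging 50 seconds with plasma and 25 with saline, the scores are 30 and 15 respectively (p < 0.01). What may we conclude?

I'll put the times side by side. Plasma mice spend 30 seconds at the novel object and 20 at the familiar one, while saline mice spend 15 and 10. Both give the novel object 60% of their exploration, a discrimination index of 0.2.

Could a change in activity or anxiety explain the score? It would have to double exploration without changing preference, and that is exactly what the totals show. Seconds at the novel object are total exploration multiplied by preference, and the first factor accounts for the entire difference. The small p-value supports a difference in those seconds but cannot attribute it to memory.

I also wonder whether preference has saturated, hiding a benefit. At 60%, against chance at 50%, there is ample room to rise, so that seems unlikely.

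I conclude that plasma increased object exploration, perhaps through greater vigour, more curiosity or less anxiety, and that these data give no evidence of improved short-term memory. I would calculate each mouse's discrimination index, compare the groups and test each against zero, since ratios of group means only approximate those values. I would also check locomotion and exploration during familiarisation, and equalise accumulated object exposure in any repeat.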